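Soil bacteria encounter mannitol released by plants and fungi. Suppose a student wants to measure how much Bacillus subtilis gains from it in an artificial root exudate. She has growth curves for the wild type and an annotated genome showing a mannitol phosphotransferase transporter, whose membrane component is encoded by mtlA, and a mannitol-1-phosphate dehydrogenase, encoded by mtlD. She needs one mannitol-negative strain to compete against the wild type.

Removing mtlA seems the direct route, but phosphotransferase transporters often accept one another's substrates. Any mannitol phosphate delivered by a second system would still be metabolized, and the competition would understate the benefit. The better target is mtlD, provided a genome search reveals no likely replacement. Evidence for this preference is limited, so test the finished strain.

1. Follow washed cells on mannitol alone for three days, since slow use may take two to appear. Include wild-type and carbon-free cultures.
2. Record exudate growth curves and calculate R = area with mannitol / area without. A mutant R within replicate scatter of one suggests a clean block. Higher values suggest residual use, and lower values show inhibition.
3. If there is inhibition, titrate mannitol toward a level that still benefits the wild type without harming the mutant.
4. Check glucose growth and complementation.

Finally, compete the strains in both media and divide the final mutant-to-wild-type ratio by the starting ratio. Persistent inhibition inflates the apparent nutritional benefit, so in that case attribute the disadvantage to lost food and mannitol sensitivity together.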